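Does a realistic output mean that the settings were right? MRI estimates muscle fibre width from how much water's movement is restricted. Fix the unrestricted diffusion rate too high, and the fit compensates with narrower fibres, which still look like ordinary muscle. An error in a constant quietly becomes an error in the result.

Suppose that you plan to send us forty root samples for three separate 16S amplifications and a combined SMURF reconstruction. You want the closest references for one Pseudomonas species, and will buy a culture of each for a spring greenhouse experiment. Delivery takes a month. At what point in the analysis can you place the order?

Your order would depend on a model with its own untested constant, whose error the estimates inherit. Equal yield across amplified regions stands where the diffusion rate stood, and reference frequencies replace fibre width. Excess reads in one region, along with sequencing errors, can enlist plausible extra references, and you would pay for needless cultures.

Order after comparing four runs. Since the combined analysis fits counts rather than overlapping lists, a single region can resolve your species better. Book whole-community reconstructions of each region as well as the joint one, all with the same settings. We will report each run's effective candidate number, exp(−Σ p ln p), from the within-species proportions p. Check the narrowest list against the other regions' reads before buying.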